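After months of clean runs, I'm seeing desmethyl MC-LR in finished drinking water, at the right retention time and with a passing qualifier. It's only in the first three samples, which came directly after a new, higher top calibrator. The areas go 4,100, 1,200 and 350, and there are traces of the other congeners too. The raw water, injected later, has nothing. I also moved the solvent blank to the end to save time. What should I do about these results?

This is almost certainly carryover from the new top calibrator. The areas fall about 70% per injection, the other congeners came along too, and the raw water is clean. Retention time and qualifier will both pass, because it's the real compound.

Hold those three results and rerun fresh aliquots today, after a clean blank and before any high standards. Then inject the top calibrator and three blanks to reproduce the decay. If the samples are clean, report the reruns and document why. If the peak persists, follow your utility's notification procedure and resample immediately.

Put the blank back after the calibrators, adding more until one comes up clean. Lengthen the needle wash, using about 75% methanol, or drop the new calibrator. If carryover continues, check the needle seat and rotor seal.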